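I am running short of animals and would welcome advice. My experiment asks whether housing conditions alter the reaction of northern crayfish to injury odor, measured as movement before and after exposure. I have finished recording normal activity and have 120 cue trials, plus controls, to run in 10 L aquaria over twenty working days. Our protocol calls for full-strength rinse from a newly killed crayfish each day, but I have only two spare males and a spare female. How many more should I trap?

Your three spares are enough. The protocol spends animals on unnecessary freshness and strength, and gives each day a different stimulus. Promptly frozen rinse works for roughly a month, even when thinned to one donor per 10 L of working solution.

Prepare everything in one sitting. Chill the donors for ten minutes, avoid anesthetics, and kill each with a midline split. Make five crosscuts per animal, through the two claw palms and three abdominal joints, and run 10 mL of water over both sides of each cut separately. Filter the combined 300 mL and freeze it at once at −20°C in 25 portions of 12 mL.

For a safety margin, dilute just tenfold. One thawed portion then provides six 20 mL doses, each delivered within about 5 cm of an animal. Anything unused after about 3.5 hours goes to waste.

Success with frozen cue differs between labs, so verify your batch against water from the first week to the last. With food odor keeping animals active during both observation periods, cue should slow them more than water.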